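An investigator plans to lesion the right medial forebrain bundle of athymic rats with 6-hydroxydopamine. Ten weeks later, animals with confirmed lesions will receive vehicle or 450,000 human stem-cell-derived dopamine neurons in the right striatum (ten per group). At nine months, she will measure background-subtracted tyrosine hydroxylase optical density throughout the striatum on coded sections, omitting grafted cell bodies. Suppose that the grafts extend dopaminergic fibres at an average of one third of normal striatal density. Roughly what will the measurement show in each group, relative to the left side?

Your stain will detect rat and human tyrosine hydroxylase alike, so it is worth comparing the likely host contribution with the graft's. A well-confirmed medial forebrain bundle lesion usually leaves roughly 5% or less of the dorsal striatal innervation, with somewhat more sparing ventrally. Degeneration is essentially complete within weeks, well before grafting, and so few surviving axons offer little scope for sprouting. Your graft supplies about 33%, several times the likely remainder. The vehicle group also captures both sparing and spontaneous recovery over the same period. The graft could encourage some host sprouting, but the surviving fibres would need to expand roughly sevenfold or more to imitate this result, which is unlikely.

The other question is whether optical density tracks fibre density. If the intact striatum is stained to saturation, the denominator is compressed and recovery looks too large. For example, under-reading the left side by 20% would turn 33% into about 42%. That would shift the estimate without changing the conclusion, and ordinary control of development time keeps it small. Omitting the intensely stained cell bodies removes the main source of inflation on the grafted side, and nine months is enough for human fibres to mature and express the enzyme well.

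You should see the vehicle group's right striatum at roughly 0 to 10% of the left, most likely a few percent, and the grafted group's at roughly 35 to 40%, representing one third from the graft plus the small host remainder. Staining will probably be strongest near the graft and weaker at the striatal margins, but averaged throughout the striatum, the difference between groups should be about 30 to 35 percentage points and can reasonably be read as graft reinnervation.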